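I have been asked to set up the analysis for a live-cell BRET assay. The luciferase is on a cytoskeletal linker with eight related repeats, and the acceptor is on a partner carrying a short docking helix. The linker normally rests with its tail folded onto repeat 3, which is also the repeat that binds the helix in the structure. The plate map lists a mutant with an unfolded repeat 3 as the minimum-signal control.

I cannot assume that mutant is the floor. Unfolding repeat 3 could free the tail and uncover other repeats. Since subsaturating binding roughly sums accessibility over dissociation constant across sites, those repeats could more than replace the lost one. Wild-type might be my low sample.

I will use a motif-deleted partner as the negative control and compare variants at matched expression. A higher signal would not refute the structure. It would not prove extra binding either, because BRET also depends on geometry, so I will check by pulldown, including isolated repeats.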